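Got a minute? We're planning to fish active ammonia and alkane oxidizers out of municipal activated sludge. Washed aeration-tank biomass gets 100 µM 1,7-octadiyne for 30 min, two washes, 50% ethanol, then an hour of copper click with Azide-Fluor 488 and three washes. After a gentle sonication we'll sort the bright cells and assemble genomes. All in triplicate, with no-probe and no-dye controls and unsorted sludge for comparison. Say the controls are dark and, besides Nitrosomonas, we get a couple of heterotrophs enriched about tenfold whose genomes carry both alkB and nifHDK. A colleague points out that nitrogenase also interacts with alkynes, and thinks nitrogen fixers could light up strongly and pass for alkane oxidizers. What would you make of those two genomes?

I'd start with what makes the probe stick. A monooxygenase oxidizes one alkyne to a reactive intermediate that bonds to protein, leaving the other free for the click. Nitrogenase instead reduces small alkynes to alkenes and releases them, so I see no comparable route to a tag that survives ethanol and washing. Octadiyne is also bulky for its active site, and nitrogenase should be largely repressed in aerated, ammonium-fed sludge. Strong labelling would need abundant enzyme and efficient covalent capture, and neither is likely.

Could the heterotrophs have been carried along with bright Nitrosomonas? That seems more plausible, since gentle sonication leaves some clumps. Tenfold enrichment would require preferential association, though, and microscopy of the sorted fraction would show whether they fluoresce themselves.

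I'd read both genomes as good candidates for active alkane oxidizers, with nifHDK incidental. AlkB is inactivated by octadiyne during turnover, so it already explains the signal, although labelling doesn't prove growth on alkanes in the tank. I'd check for intact AlkB histidine motifs, rubredoxin partners and other monooxygenases, then confirm with FISH on labelled sludge and test whether octane competition dims those cells.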